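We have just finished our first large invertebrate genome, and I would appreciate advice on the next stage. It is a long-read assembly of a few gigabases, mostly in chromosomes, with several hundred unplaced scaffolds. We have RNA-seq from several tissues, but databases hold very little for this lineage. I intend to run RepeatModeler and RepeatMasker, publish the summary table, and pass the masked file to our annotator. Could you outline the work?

The most important addition is a dedicated tandem search. Long satellites can slip past both RepeatModeler, which seeks dispersed families, and RepeatMasker's built-in search for short units. The omission can amount to tens of percent of an assembly while the table still looks credible.

Begin as you intended, turning on LTR discovery and supplementing the library with curated Dfam families for your clade. After RepeatMasker finishes, make a copy of the assembly with interspersed repeats replaced by Ns, which prevents recounting.

Give that copy to standalone Tandem Repeats Finder, one job per scaffold, using `2 7 7 80 10 50 500 -d -h -l 10`. Rerun one chromosome with the maximum period raised from 500 to 2000, and use that everywhere if it covers noticeably more.

Subtract one from each hit's start to make BED intervals, then merge them, as arrays often get reported at multiple periods. Your total is the length covered by either these or RepeatMasker's intervals, divided by assembly length. List the extra tandem bases separately. Use the same combined intervals with `bedtools maskfasta -soft` on the original, and send your annotator that file.

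For the class table, also run an independent pipeline such as HiTE, which prefers intact elements, and publish ranges. Similar interspersed totals can hide very different LINE shares. Flag any TEclass guesses for unknown families as tentative.

Then look for remaining periodicity in self dot plots of unmasked regions. Draw separate tandem and interspersed density tracks, watching chromosome ends for arrays over 100 kb. Tabulate your unplaced scaffolds apart, since repeats may dominate them. Long ones almost free of repeats could be bacterial, so identify them before fixing the denominator.

There is too little evidence to predict your gain, and it may be small if your species has few arrays. Improved gene accuracy has not been demonstrated either, so verify that coding exons supported by your RNA-seq mostly escape the new mask.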